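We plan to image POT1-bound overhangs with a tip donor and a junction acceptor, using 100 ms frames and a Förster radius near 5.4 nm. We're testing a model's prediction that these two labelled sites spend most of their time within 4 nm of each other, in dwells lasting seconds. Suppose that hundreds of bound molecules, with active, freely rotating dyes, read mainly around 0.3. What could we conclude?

You are drawing a negative conclusion from one pair of points. That goes wrong when the claim extends to places the pair doesn't monitor. Calling an overhang unlooped from this signal would be an example, because its tip can approach the duplex elsewhere.

Your prediction, though, concerns exactly the two sites carrying the dyes. An approach to any other site would not satisfy it.

You could therefore reject the prediction under your conditions. A separation of 4 nm or less should give an efficiency of about 0.85 or more, and dwells of seconds would fill many frames. Additional acceptor positions are unnecessary. Run the construct as designed, and report that the tip and junction do not spend most of their time that close together.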